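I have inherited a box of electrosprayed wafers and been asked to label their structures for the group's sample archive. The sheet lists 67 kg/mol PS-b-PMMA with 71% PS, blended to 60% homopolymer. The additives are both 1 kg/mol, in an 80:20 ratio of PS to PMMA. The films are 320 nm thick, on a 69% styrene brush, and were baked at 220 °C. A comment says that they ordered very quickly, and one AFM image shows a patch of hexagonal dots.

I am tempted to write "vertical cylinders," since this brush would give them with neat copolymer. But these films are mostly tiny homopolymer chains, which can reverse that outcome. Quick ordering tells me nothing about direction.

I need the composition first. With homopolymer fraction h, copolymer PS fraction f and additive PS fraction s, total PS is (1 − h)f + hs = 0.4 × 0.71 + 0.6 × 0.80 = 0.76. That is well above the lamellar crossover of 0.46–0.60, so I have cylinders or possibly spheres.

The loading looks fine. It is far beyond the poorly ordered region below 0.2, at the top of the best range of 0.5–0.6, and short of disorder, which PS-rich additions postpone to about 0.7.

What matters most is which chains reach the brush. Their many ends should draw the short ones there. Flat cylinders deny access to PMMA homopolymer, only 12% of my film, while PS homopolymer, at 48%, gets a surface it likes. That seems a good trade, so I predict that any cylinders are horizontal. Had these been PMMA-rich lamellar blends, shutting out PMMA would cost too much, and I would predict mostly vertical layers throughout.

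For GISAXS, I will prepare a few more dilute blends and trace the primary peak q* through them. If the strongest in-plane signal lands near 0.866q*, that supports flat cylinders, and I must not record the apparent 15% increase in period as swelling. A ring would indicate random grains. Standing lamellae would give integer multiples of q* without a ring.

The AFM dots could be spheres, so I will also cleave a wafer and image down to the substrate. My reasoning relies on an unmeasured enrichment and a narrow range of conditions, and I would not extend it to other brushes, longer additives or strongly confined films. For now, the label reads "probably horizontal cylinders, spheres not excluded."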